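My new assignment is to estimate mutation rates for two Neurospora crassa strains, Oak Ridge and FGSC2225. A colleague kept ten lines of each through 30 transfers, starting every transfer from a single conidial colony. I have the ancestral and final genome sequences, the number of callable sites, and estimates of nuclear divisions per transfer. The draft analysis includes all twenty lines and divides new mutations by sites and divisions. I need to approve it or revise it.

Every transfer went through conidia, so these lines never entered a sexual cycle. FGSC2225 (Mauriceville) would concern me in a cross, where its weak repeat-induced point mutation (RIP) would pull a two-parent average down to about half the proficient rate. RIP does not operate during vegetative growth, so I have no reason here to test competence or exclude that strain.

I'll approve the draft with all twenty lines. For each, I'll divide new mutations by callable sites times total divisions, then report each strain's mean and confidence interval as its vegetative rate.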